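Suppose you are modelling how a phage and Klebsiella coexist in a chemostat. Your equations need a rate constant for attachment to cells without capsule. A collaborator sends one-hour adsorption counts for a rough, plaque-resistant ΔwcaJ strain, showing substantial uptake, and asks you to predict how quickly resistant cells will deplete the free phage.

Before fitting, find out what that strain represents. Rough cells can retain large polysaccharide and soak up phage, while lookalike mutants barely bind, so your constant could be far too high. Results conflict between laboratories, so request a check. Have two or more different capsule mutants assayed at equal density, at 10 and 60 minutes, against cell-free controls. Have polysaccharide from equal cell numbers compared on an alcian blue-stained gel. If uptake tracks large polymer, fit the capsule-free rate from a mutant lacking it, and model the others separately.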